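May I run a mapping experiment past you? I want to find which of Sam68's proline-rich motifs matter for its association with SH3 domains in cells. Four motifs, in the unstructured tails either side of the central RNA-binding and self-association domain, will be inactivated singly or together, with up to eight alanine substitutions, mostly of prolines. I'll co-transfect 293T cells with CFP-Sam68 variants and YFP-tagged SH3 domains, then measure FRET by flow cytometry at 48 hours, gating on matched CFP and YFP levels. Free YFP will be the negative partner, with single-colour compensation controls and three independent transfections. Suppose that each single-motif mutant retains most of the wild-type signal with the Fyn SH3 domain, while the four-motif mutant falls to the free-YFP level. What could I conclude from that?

If the conclusion proved wrong despite clean controls, the likeliest hidden step would be that the combined mutant lost FRET for a reason other than losing its binding sites. Matched CFP shows that the fluorophore is present and folded, but does not directly report on Sam68.

General misfolding is one candidate. It would have to be severe enough to abolish all association, yet these few substitutions lie in unstructured tails, which have no fold to lose, and leave the RNA-binding and self-association domain untouched. The single mutants also retain signal, and gating accounts for abundance. This explanation is unlikely.

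Mislocalisation is another, since cytometry cannot see compartments. However, a small YFP-SH3 fusion can reach both nucleus and cytoplasm, so relocation alone would hardly reduce FRET to background. A quick image would reveal gross aggregation.

The supported conclusion is that Fyn SH3 association in cells depends on these motifs collectively, with no single one essential. At least two can probably support binding, and the remaining sequence supports none detectably. The result does not show that all four bind, or that they bind equally. Restoring each motif individually to the four-motif mutant would identify which are sufficient.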